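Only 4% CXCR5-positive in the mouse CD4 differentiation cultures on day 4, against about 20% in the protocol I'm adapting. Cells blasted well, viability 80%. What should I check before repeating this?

Check the CXCR5 stain first, using Peyer's patch cells, where B cells and PD-1-high Tfh should be clearly positive.

- If those are dim, stain before fixation with a bright conjugate or biotin and streptavidin, trying 30 minutes at room temperature or 37°C. Gate using a fluorescence-minus-one control.
- If they stain well, suspect IL-2, which strongly opposes Tfh differentiation. Omit it, add neutralising anti-IL-2 at about 10 µg/ml, and try less anti-CD3.
- Check your IL-6 and IL-21 stocks (typically used at 20 to 50 ng/ml), and whether the original used antigen-presenting cells or added or blocked TGF-beta. TGF-beta can induce CXCR5 if present from seeding, so try 5 ng/ml in a few wells. If you want FoxP3-positive Tfr-like cells, use it without IL-6, IL-21 or anti-IL-2, which erode FoxP3.

Compare days 3 to 5 against a Th0 control, adding Bcl6 and PD-1. Mouse cultures often express little CXCR5, so 4% may be real. If you need genuine Tfh, sort them from immunised mice.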